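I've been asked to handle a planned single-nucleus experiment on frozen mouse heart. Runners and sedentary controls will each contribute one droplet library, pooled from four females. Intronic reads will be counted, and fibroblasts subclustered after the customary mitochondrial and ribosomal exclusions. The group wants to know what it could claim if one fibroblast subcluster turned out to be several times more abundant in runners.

I'll have thousands of nuclei, but only one isolation and one amplification on each side. Errors introduced at that level don't average away as I add observations, since every observation inherits them. If a few genes read high throughout the runners' library, they could push its fibroblasts over a cluster boundary. I'd report that exercise expands a population when the same cells had simply been relabelled.

I know that Cmss1 and Cdk8 can show such library-wide increases in whole-cell mouse 10x data, perhaps because ribosomal RNA reads get credited to them. Whether that carries over to heart nuclei is something I need to check. Endothelial cells, macrophages and cardiomyocytes can be my witnesses, as a library effect should reach them too.

Before subsetting, I'll compare libraries within each major type and collect genes with an absolute log2 fold change above 1 and the same sign everywhere. Exercise acts on the whole animal, so genes that make up a sensible program will stay. The miscellaneous ones will come out of the variable features, as will Cmss1, Cdk8, Gm42418 and Malat1, none of which we're studying.

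Then I'll recluster. If the enrichment disappears, I won't claim it. If it remains with coherent markers, I'll call it a possible exercise effect and request replicate libraries.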